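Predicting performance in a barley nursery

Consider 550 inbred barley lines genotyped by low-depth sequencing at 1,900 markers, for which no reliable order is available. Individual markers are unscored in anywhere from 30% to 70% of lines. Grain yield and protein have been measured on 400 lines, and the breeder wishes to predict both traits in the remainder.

Start with random forest imputation, and judge it by cross-validated trait prediction. The tempting test, hiding known calls and scoring their recovery, answers a different question. Its median per-marker R² can be nearly zero for an imputer that improves prediction. Indeed, the advantage over marker means tends to peak under heavy missingness, when recovery is poorest. Means draw lines toward the population average, whereas weak imputations may collectively preserve relationships.

Retain markers missing up to about 70%, and process all lines together with phenotypes left out. Initialize gaps with means. Beginning with the most complete marker, train 100 regression trees on its observed calls, using the other markers as predictors, and update its gaps with continuous values. After each full sweep, calculate sum((new − old)²)/sum(new²). At its first increase, return the previous sweep's matrix; otherwise finish after ten. Expectation maximization is a faster alternative.

Next, fit ridge regression to this matrix and a mean-filled one over matching, repeated folds. Select separately for yield and protein, and check within subpopulations, since structure can inflate accuracy. Gains may be absent, and success does not certify individual calls.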